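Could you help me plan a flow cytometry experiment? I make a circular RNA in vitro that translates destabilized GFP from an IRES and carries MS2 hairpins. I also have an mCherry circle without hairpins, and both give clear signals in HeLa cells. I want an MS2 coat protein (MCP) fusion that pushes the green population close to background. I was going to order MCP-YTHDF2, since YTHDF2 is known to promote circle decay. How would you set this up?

Order MCP-CNOT7 and MCP-DCP1A first. Deadenylation and decapping factors look irrelevant to an RNA without ends, yet either protein, once tethered, can cut output from a synthetic circle by over 90%. Expect YTHDF2 to leave more than half, which would keep your cells green. That gap is approximate because the YTHDF2 estimate applies to plasmid-derived circles.

Choose by measured repression, since catalytic function is a poor guide. Inactive CNOT7 still represses, while the decapping enzyme DCP2 can fail to, so it cannot stand in for DCP1A.

1. Treat both circles with RNase R. This only enriches circles, so check purity by electrophoresis.
2. Prepare both effectors and neutral Flag-MCP as capped, tailed mRNAs.
3. Seed 20,000 cells per well of a 96-well plate. The next day, transfect 75 ng of effector, 12.5 ng of GFP circle and 12.5 ng of mCherry circle per well.
4. At 48 hours, gate live, single, mCherry-positive cells and subtract autofluorescence. Divide the GFP/mCherry ratio with each effector by the ratio with Flag-MCP. Look for roughly 0.1 or less.
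5. Confirm that a hairpin-free GFP circle escapes repression and that raw mCherry stays steady.
6. Run a time course and titration to find the onset and lowest effective dose.
7. Before claiming degradation, run RT-qPCR across the junction. Unchanged RNA suggests translational repression, although RNA trapped in endosomes can hide decay. Use CNOT7 D40A to ask whether catalysis matters, never as a negative control.

The evidence for synthetic circles is thin and comes from luciferase, so these steps also test whether it carries over to your reporter, IRES and hairpin position. Do not assume complete shutoff. If both fusions disappoint, try TOB2, CNOT2, CNOT4 or ZC3HAV1, whose support comes from plasmid reporters.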